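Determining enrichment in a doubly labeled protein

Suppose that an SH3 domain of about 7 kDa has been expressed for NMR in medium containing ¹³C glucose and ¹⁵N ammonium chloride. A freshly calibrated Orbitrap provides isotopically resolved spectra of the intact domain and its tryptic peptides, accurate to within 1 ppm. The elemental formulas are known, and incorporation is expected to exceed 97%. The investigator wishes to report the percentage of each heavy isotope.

It is tempting to type the new abundances into MATLAB's isotopicdist and blame any mismatch on the Orbitrap. Near complete labeling, however, that shortcut can put protein peaks more than 15 ppm out of place, and peptide peaks more than 5 ppm. Settings designed for natural abundance are probably responsible, although neither the cause nor the size is firmly established.

Use a direct centroid calculator such as emass instead. It combines atomic distributions successively, giving each nominal mass an abundance P = Σpq and a centroid M = Σpq(m₁ + m₂)/P, where p and q are the probabilities of contributing masses m₁ and m₂. To verify any simulator, add 1.0033548 Da per carbon and 0.9970349 Da per nitrogen to the unlabeled monoisotopic mass. Its output at 100% should agree to well under 1 ppm.

That accuracy allows carbon to be distinguished from nitrogen. For large, intense peptides, scan both enrichments down to steps of 0.1 percentage point. Normalize each pattern's tallest peak to 100, match within 1 ppm, and count missing observed peaks as zero. Report the pair with the lowest root-mean-square intensity error, provided it lies in a compact well away from the grid's edge.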